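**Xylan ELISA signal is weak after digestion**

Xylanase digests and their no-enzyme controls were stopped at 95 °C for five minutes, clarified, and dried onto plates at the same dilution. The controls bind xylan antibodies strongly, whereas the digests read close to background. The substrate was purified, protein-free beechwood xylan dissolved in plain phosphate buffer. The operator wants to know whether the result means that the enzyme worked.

**Likely cause.** The enzyme has cut the xylan into oligosaccharides too short to stick to the plate. A falling signal is the expected result of successful digestion.

**What can be ruled out.** Heat itself lowers readings when liquid from un-pretreated plant biomass is probed for arabinogalactan or rhamnogalacturonan-I, probably because those glycans are linked to proteins that precipitate. Such liquids should be chilled, clarified and frozen. Here the substrate is purified xylan with no protein-linked glycans to lose, so that explanation does not apply.

**Action.** Keep the heat stop, which guards against further digestion while the plates dry. Run a reducing-sugar assay on the digest, the no-enzyme control and an enzyme-only blank, using xylose standards. Subtract both backgrounds from the digest value. A clear increase confirms hydrolysis, and mass spectrometry can show the fragment sizes if they are needed. Report the enzyme as active.

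**If reducing sugars have not increased.** Check that substrate was added to the digest tubes and that the dilutions were correct, then coat a fresh plate.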